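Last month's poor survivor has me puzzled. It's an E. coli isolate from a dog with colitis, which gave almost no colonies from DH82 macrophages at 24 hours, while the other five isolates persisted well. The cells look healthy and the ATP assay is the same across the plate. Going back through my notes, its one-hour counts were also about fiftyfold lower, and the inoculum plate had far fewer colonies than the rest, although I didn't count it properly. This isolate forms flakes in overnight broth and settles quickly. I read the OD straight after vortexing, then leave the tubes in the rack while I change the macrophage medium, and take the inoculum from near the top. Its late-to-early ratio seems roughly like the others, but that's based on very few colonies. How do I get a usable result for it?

You most likely added far fewer bacteria, because the flakes settled before you pipetted. The low inoculum and one-hour counts both fit, so there's no evidence yet of poor survival.

Change the macrophage medium first. Pellet the bacteria, resuspend in PBS with vigorous pipetting, check dispersal under the microscope, then read the OD and remix immediately before each addition. If flakes persist, try log-phase cultures, or let clumps settle and measure and use only the transferred upper suspension. Treat all six isolates alike.

Count the inoculum properly, since OD misleads with clumps, and aim for within twofold of the others. Plate more lysate, less diluted, and report 24-hour counts relative to one-hour counts across three runs. Similar ratios would mean it persists normally.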